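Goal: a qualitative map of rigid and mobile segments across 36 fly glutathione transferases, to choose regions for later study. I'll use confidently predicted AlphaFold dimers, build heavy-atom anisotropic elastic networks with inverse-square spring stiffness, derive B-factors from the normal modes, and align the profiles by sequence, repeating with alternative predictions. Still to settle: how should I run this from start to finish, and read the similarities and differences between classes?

Let's start with what the network sees, which is packing. That suits a qualitative map of a shared fold, but two things could distort it. Loosely packed tails can dominate the softest modes. With confident models this should be local, and we can trim uncertain termini and recalculate. We also lack glutathione, which could stiffen nearby loops. That matters for bound-state claims, but should leave our broad map intact.

The approach should therefore work. We check dimer interface confidence, then build every network with identical spring and cutoff settings. We confirm exactly six zero modes, discard them, and sum the remaining modes' squared displacements weighted by inverse eigenvalue. We average the B-factors by residue and across both subunits, then standardise each profile, since the scale is arbitrary. Next we map profiles onto the sequence alignment, check it structurally, leave gaps missing, and plot class medians. We should expect a rigid helical core and central sheet, with more mobile termini, exposed loops and probably the helix 2 region. Similarities mostly reflect the common fold, while differences suggest altered packing or insertions. We shortlist segments whose class differences exceed the variation within classes and between alternative predictions, especially near the substrate pocket.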